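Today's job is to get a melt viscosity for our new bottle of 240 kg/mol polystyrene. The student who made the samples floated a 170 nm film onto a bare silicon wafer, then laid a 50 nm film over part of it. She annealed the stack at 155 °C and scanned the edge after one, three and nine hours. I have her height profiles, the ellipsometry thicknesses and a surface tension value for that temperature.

Before fitting, I should ask whether the melt could be sliding along its support. That matters on smooth, low-energy coatings. On amorphous fluoropolymer, polystyrene above roughly 100 kg/mol keeps a slip length b of about 300–350 nm even in gentle levelling. The scale comes from monomer size times the number of monomers between entanglements, and only short chains get down to tens of nanometres. On that coating, a film like mine would level about six times faster, from 1 + 3b/h₀ with h₀ = 195 nm.

These films, however, lie directly on bare silicon. That is the very surface used as the no-slip reference, so b = 0 is appropriate even for chains this long. I need no correction or extra samples.

I will fix the measured thicknesses and solve ∂h/∂t = −(v/3) ∂/∂x[h³ ∂³h/∂x³] numerically, adjusting only v. As usual, I will confirm that the three profiles overlap when plotted against x/t^(1/4). Then I will divide the surface tension by v and report that as the viscosity.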